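When does a familiar signal deserve its familiar name? In magnetic resonance spectra of the brain, one peak is routinely called myo-inositol. In mouse lumbar spinal cord, that peak is probably mostly glycine, which resonates at almost the same frequency. Read it by habit and you credit myo-inositol with both. Any measurement along a single axis allows this mistake. Now take a job from our own field.

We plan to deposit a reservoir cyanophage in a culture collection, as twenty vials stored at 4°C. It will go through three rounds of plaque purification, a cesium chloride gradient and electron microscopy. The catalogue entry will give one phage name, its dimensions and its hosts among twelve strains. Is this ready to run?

Notice that we count kinds of thing by where they settle and how they look. Whatever coincides in those respects gets filed under the name we expected. Density and shape are our resonance frequency, and a second phage would be our glycine. The collection could end up distributing two phages under one name, perhaps with a host list that neither has alone.

You will object that we picked plaques. But two phages with different genomes and the same appearance can stay together through all three rounds and the gradient, and turn up together in a single plaque. There is little evidence on how often, and nobody knows why.

So add a step before depositing. Treat particles from the deposit batch with nuclease, sequence their DNA, and assemble de novo, inspecting every viral contig. If several genomes appear, check fresh single-plaque lysates by PCR specific to each. Until you know the contents, the catalogue must list those hosts as the stock's.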